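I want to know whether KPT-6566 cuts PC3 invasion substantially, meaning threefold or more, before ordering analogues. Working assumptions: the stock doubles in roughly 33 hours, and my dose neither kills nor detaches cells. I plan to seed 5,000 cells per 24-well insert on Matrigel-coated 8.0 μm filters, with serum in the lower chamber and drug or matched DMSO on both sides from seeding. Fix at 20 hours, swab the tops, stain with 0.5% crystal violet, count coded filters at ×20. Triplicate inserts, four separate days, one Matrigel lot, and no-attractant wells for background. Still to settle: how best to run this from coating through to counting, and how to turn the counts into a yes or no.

This design can answer the question. Call it a yes if background-corrected invasion with drug is one third of the DMSO value or less, consistently across the four days.

Thaw the Matrigel on ice and dilute it to about 0.25 mg/mL in cold serum-free medium. Spread 100 μL per insert with chilled tips, incubate for two hours at 37 °C, and remove excess liquid without letting the coating dry. Seed the 5,000 cells in 200 μL of serum-free medium, dispensing both arms from one suspension. Put 700 μL of medium with 10% serum below, checking for trapped bubbles, and include no-attractant wells for each treatment.

At 20 hours, fix in 4% paraformaldehyde for 15 minutes, swab the tops thoroughly, stain for 20 minutes, rinse and dry. With this small inoculum, tile each whole coded filter at ×20, since a few fields may hold too few cells.

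For each day, average the triplicates, subtract the matching background and divide DMSO by drug. Take the geometric mean of the four ratios, with a 95% confidence interval calculated on their logarithms. An interval above three is a firm yes, and one below three is a no. If it spans three, the result is borderline and needs more days. Days are the replicates because inserts run together share a cell suspension and coating session.

Could slower division masquerade as reduced invasion? In 20 hours, cells doubling every 33 hours increase by 2^(20/33), or roughly 1.5-fold. Even immediate, complete arrest could therefore lower counts by only about a third, and partial slowing in freshly seeded cells would do less. With no killing or detachment, growth cannot account for a threefold drop, so a clear yes reflects impaired invasion and justifies ordering the analogues.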